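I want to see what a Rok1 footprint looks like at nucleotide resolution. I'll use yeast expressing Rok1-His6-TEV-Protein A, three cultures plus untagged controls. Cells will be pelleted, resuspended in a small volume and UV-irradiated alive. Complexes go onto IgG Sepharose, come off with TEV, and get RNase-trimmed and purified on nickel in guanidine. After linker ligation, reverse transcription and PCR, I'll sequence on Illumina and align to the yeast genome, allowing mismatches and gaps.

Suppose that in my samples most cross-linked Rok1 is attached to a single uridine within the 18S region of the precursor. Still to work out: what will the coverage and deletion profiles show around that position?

What I actually count is RNA fragments that survive trimming and are copied from linker to linker. Nickel purification in guanidine selects covalent attachment, so most should contain that uridine. After protein digestion, a residual peptide makes reverse transcriptase stop, skip or misread there. Stopped copies lack the second linker and disappear at PCR, costing yield, while readthrough supplies the deletions.

Could pelleting and concentrating the cells mislead me? Ribosome synthesis responds quickly to nutrient stress, so occupancy could shift. But I'm supposing that most cross-linked Rok1 is on this uridine in these samples, so handling bears on extrapolation to growing cells and leaves this profile unchanged.

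Without Rok1 binding, I'd still see abundant rRNA fragments, but they would also appear in untagged controls and should lack a strong, tag-dependent deletion spike.

I therefore expect a coverage peak a few tens of nucleotides wide spanning the uridine, well above controls, with a much sharper deletion peak at or within a nucleotide or two of it. Only a fraction of reads will carry deletions, and a run of uridines would blur their placement. I'd retain multimapping reads because rDNA is repeated. Coverage outlines the trimmed footprint, and deletions locate the contact.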